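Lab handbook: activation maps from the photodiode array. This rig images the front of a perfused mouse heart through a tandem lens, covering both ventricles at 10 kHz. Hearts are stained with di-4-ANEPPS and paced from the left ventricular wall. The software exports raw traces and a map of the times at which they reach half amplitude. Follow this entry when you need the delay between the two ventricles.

1. Inspect lightly filtered traces before accepting the exported map. Photodiodes collect light from below the surface, so signals from the thin right wall probably include the septum.
2. Mark channels that rise quickly and then creep to their peak. The creep adds amplitude and can make the halfway time about 2 ms late, enough to create an entire apparent delay.
3. Retime all channels at the maximum Savitzky–Golay derivative, which roughly halves that error. Take the shortest window giving a stable maximum, since long windows merge the phases, and confirm that it sits on the first rapid rise.
4. Map half-amplitude time minus derivative time, then recalculate the delay. This shows how much depends on the criterion, although 1 ms of artifact may survive.
5. Record unipolar electrograms before claiming a small delay. Subtract each steepest-downstroke time from the mean time of neighboring channels, and group these errors by region and shape, because pooling hides the bias.
6. Report both timings if electrodes are unavailable. Never subtract a fixed correction, because these approximate errors have little validation and may vary with the optics.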